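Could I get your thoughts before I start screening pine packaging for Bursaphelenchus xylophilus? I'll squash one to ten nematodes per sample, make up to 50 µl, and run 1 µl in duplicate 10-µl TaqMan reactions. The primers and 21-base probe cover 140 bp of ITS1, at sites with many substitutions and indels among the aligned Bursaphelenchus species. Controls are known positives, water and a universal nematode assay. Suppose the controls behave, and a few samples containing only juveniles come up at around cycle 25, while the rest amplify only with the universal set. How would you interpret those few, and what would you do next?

Following the DNA from worm to signal, the first place you could lose it is the squash, and then you take only a fiftieth of the lysate. However, ITS1 sits in a multicopy ribosomal repeat, and even a juvenile has hundreds of cells, so that aliquot should hold ample target. Juveniles carry the same sequence as adults, and cycle 25 is plausible for one or a few worms. Universal amplification in the other samples argues against failed lysis or serious inhibition, although in a pool it doesn't prove that every worm broke open.

Next, could the signal belong to a relative such as B. mucronatus? It occurs in pine and its juveniles look much the same, but it would have to support binding of both primers and the probe at sites with many substitutions and indels. Any leak through those mismatches should be late or absent. Reaching cycle 25 from so little material would require nearly efficient recognition, so this is unlikely. Stray positive-control DNA or amplicon is also a poor explanation for strong duplicate signals when the water and most samples stay negative.

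I would read those few samples as containing B. xylophilus, with at least one target nematode in each positive pool. The absence of adults doesn't weaken that, since juveniles often predominate in dry timber. The others are negative for the worms tested, which doesn't clear the whole consignment. Hold the affected packaging, keep the wood and remaining lysate, and notify your plant health authority under its procedure for a suspected quarantine finding. For formal confirmation, sequence a longer ITS or 28S fragment from individual worms, or rear adults from incubated wood. Record whether the extracted juveniles were moving, because PCR doesn't establish viability, and live nematodes are what would indicate failed treatment or later infestation.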